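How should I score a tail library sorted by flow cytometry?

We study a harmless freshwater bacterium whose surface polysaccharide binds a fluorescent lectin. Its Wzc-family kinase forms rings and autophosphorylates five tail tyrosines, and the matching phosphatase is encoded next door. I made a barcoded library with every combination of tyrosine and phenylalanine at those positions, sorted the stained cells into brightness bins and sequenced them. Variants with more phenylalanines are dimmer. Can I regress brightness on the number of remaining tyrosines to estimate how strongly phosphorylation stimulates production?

Best answer: That slope could have the opposite sign to the effect you want. An unphosphorylated tail can grip the next subunit through a tyrosine hydroxyl. Adding phosphate breaks the grip, but so can removing the hydroxyl. Your dim variants may therefore resemble phosphorylated kinase, and deeper sequencing would not reveal it.

Establish the direction with strains that keep all five tyrosines.

1. Find the catalytic Walker A lysine by alignment and change it to alanine. Keep the gene, since export may need the protein itself.
2. Delete the phosphatase in a second strain to raise phosphorylation.
3. Combine the mutations in a third. It should match the dead kinase if the phosphatase works by undoing this kinase's activity.
4. Run all three beside the parent on the cytometer, and check the staining against a chemical assay of bound and released polymer.
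5. Blot for kinase and phosphotyrosine. Verify inactivation by comparing the double mutant with the phosphatase deletion, because the parent's signal may already be undetectable. Dead kinase can be scarce even when output rises.

If the dead kinase gives more polymer and the phosphatase deletion gives less, phosphorylation inhibits production. The opposite pattern means it stimulates production. If both give less, cycling may be needed, although protein loss or poor nucleotide binding could also be responsible.

Now use your library to map which residues matter, calling a variant an unphosphorylated mimic only if it matches the dead kinase. Where they disagree, compare oligomer masses by size-exclusion chromatography with light scattering. Include phosphatase-treated wild type, as recombinant kinase can purify already phosphorylated.

Evidence for this reversal comes from one organism, and the contact explanation is inferred, so stimulation remains possible in yours. These strains will also reflect any other targets the kinase has.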